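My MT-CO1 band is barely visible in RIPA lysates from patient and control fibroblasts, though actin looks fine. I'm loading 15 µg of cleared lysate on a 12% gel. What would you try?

My first suspect is heating, if you're boiling the samples. MT-CO1 is very hydrophobic and aggregates in hot SDS, while actin is unaffected. Take lysate that has never been boiled, add sample buffer to give 2% SDS and 50 mM DTT, and incubate at 37°C for 30 minutes. Run it beside a boiled aliquot and look around 35 to 40 kDa, well below the predicted 57 kDa.

If it's still faint, I'd check these in order:

- You may be loading too little, since fibroblasts have modest mitochondrial content. Try 30 to 40 µg.
- It may be lost during clearing. Dissolve the RIPA pellet in SDS sample buffer and run an equivalent share. If the band is there, lyse directly in 2% SDS and shear the DNA.
- Transfer may be poor. Use wet transfer to PVDF with 10% methanol and about 0.02% SDS to help it leave the gel.
- The antibody may be weak. Include unboiled HEK293 lysate or isolated mitochondria, and if that is faint too, try more primary overnight at 4°C or a fresh vial.

Probe MT-CO1 before actin, because they run close together and stripping costs signal. If you still need more sensitivity to measure a decrease in the patient cells, load 10 to 15 µg of crude mitochondria and normalize to SDHA or citrate synthase.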